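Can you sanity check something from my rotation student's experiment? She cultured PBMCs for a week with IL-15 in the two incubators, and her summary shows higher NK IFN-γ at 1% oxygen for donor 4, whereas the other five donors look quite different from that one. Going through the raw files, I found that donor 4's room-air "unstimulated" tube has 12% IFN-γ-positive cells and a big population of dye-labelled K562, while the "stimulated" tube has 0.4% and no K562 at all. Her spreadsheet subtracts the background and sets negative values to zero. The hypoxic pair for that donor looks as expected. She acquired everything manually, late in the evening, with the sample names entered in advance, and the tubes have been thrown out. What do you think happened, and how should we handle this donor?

The two room-air tubes were almost certainly swapped, most likely by being acquired in the wrong order against the pre-entered names. Adding targets to the wrong tube would look the same. Either way, the labelled K562 identify the stimulated sample independently of the IFN-γ result.

Her spreadsheet would have calculated 0.4 minus 12 and turned that into zero, so any hypoxic response looked like an increase. The corrected room-air response is 11.6%.

I'd keep the donor, with a documented correction:

1. Confirm that the dye-positive events match the K562 in other stimulated tubes by scatter, brightness and proportion. If CD107a was included, it should be high in the same file.
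2. Check acquisition timestamps and neighbouring files, in case the order slipped by one and affected other donors. Compare NK frequency and CD56 pattern across donor 4's four tubes to check that they look like the same person.
3. Check K562 presence in every file from all six donors, so the same rule applies to everyone.
4. Leave the raw files untouched, reassign the two in the analysis, and record the evidence, date and who made the change.
5. Recalculate without zeroing negatives, which biases the results and hid this error. Show stimulated and unstimulated values, and flag any strongly negative difference.
6. Run the paired comparison with and without donor 4, and mention the reassignment when reporting it. Keep the corrected value whether or not it agrees with the other five.

If the files suggest a wider mix-up and you can't establish donor or oxygen condition, exclude donor 4 from the paired analysis and repeat from frozen cells or a new bleed. Losing the tubes matters little otherwise.

I'd go through the plots with her, since it's an easy slip and a useful lesson. Next time, have her match each tube to its filename as she loads it, keep a K562 dye plot on screen, and refrigerate fixed samples until the analysis is checked.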